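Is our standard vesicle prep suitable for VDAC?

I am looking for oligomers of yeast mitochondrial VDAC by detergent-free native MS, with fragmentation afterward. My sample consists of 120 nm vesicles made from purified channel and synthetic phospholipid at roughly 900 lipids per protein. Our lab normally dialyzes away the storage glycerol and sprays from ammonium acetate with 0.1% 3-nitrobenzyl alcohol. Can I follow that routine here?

Yes, you can. Supercharger strength should follow the amount of lipid surrounding each protein. The routine becomes questionable with crowded, cell-derived vesicles at roughly 30–50 lipids per protein. They aggregate readily and should need less help releasing complexes, which makes mild, membrane-stabilizing glycerol at 5% (v/v) a reasonable first choice.

At 900 lipids per protein, your reconstituted sample is just the kind for which stronger agents are used, whatever the channel's original home. Dialyze out the glycerol, add your 0.1% 3-nitrobenzyl alcohol and acquire normally.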